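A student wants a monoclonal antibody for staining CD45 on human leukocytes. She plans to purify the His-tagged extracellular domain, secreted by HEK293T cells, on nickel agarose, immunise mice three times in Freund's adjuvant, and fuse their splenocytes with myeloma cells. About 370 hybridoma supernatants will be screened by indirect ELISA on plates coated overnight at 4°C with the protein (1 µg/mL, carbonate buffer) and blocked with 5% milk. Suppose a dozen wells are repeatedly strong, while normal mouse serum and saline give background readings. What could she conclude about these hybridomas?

The CD45 fragment folds, forms disulfides and is glycosylated in a human secretory pathway, so it probably starts out close to native. It then spends days in an oil emulsion and, for screening, a night against plastic at alkaline pH. Some molecules will unfold and expose surfaces hidden on leukocytes. For this to defeat the project, all twelve antibodies would have to need such surfaces, which is unlikely for a large, disulfide-stabilised ectodomain. Individual clones may still fail, including those recognising isoform-specific or glycan-dependent sites.

The fragment also never travels alone. It carries its His tag and leaves the nickel resin with some host-cell or medium proteins. Mouse B cells respond to this whole mixture, boosted by adjuvant, and their antibodies meet the same mixture on the plate. An antibody against the tag or a contaminant would therefore be repeatedly strong, while normal serum and saline stayed negative. The tag is usually a weak immunogen, but even a minor contaminant can be a strong one, so these could plausibly account for some wells.

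She can conclude that the wells contain antibodies against something in her preparation. Several probably recognise CD45, but no individual well is yet shown to be specific or useful for staining. She should counter-screen against an unrelated His-tagged protein produced and purified identically, then test by flow cytometry on human leukocytes and on matched CD45-positive and knockout cells. Wells that pass should be subcloned and retested.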